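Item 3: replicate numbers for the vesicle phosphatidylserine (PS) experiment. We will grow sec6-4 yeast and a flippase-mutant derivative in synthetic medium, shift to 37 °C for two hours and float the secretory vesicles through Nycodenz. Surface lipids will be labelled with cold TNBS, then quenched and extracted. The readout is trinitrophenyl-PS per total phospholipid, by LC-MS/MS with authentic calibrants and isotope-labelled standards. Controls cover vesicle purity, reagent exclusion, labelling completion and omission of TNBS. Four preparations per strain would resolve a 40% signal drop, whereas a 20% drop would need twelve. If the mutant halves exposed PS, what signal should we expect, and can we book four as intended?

Halving exposed PS halves the signal only if essentially all the measured product comes from that pool. With an unchanged background making up a fifth of the parental signal, the observed drop would be 40%. It would take a background of three fifths to shrink it to 20%. Is there room for anything that large?

TNBS also labels phosphatidylethanolamine and protein amines, which would dilute the effect badly in a bulk absorbance measurement. Here LC-MS/MS distinguishes trinitrophenyl-PS from those products, and the sample without TNBS reveals interfering signal. Other amines could compete for reagent unequally between strains, but the completion control addresses that. Authentic calibrants and isotope-labelled standards cover response and differences in ion suppression.

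What else might differ between the two vesicle preparations? Mutant vesicles could be leakier, allowing luminal PS to react, or could float with more contaminating membrane. Either could mask a decrease, but reagent exclusion and purity are both being checked. PS could also move between leaflets during labelling, although spontaneous crossing is slow and the cold suppresses active transport. Both strains carry sec6-4 and receive the same medium and temperature shift, so those conditions are matched.

Does the denominator hide anything? Dividing by total phospholipid corrects for differing vesicle yields. Including the inner leaflet lowers the absolute value in both strains without compressing their ratio. A change in overall PS content would affect the explanation for reduced exposure, but a halving of exposed PS per phospholipid would still register as a halving. The orientation is also right, since isolated secretory vesicles present their cytosolic face, the leaflet that flippases supply.

With the stated controls passing, I see no substantial fixed contribution to the readout. Expect the mutant to give about half the parental trinitrophenyl-PS per total phospholipid, a drop of roughly 50% that exceeds the 40% your design can resolve. Book four preparations per strain.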